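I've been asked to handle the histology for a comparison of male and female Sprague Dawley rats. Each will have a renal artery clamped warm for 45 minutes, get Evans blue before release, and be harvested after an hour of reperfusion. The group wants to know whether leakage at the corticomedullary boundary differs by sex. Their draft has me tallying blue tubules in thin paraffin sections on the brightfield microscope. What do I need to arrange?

I should order an albumin antibody and map the leak by immunostaining. These kidneys will look dark blue when halved, but I won't see the escaped dye on my slides. Both sexes would score near zero, and we could mistake that for equal protection. Staining is workable here, although I can't claim it has been shown better on matched sections.

I'll begin with rabbit monoclonal anti-albumin, 1:1000 in 10% goat serum, overnight at 4 °C. Peroxidase secondary follows at 1:400 for 50 minutes, then diaminobenzidine (DAB) for five and hematoxylin for one. Trapped hemoglobin also develops DAB, so I need a peroxidase quench beforehand, plus no-primary and DAB-only slides from injured kidneys.

Once those look right, my first score will be the percentage of tubules in each zone with brown lumens or diffuse cytoplasmic staining. Faint vessels and little absorption droplets are normal and won't count.

The dye can stay for gross photographs and tracing blood entry. I'll change the draft so that the sex comparison uses albumin-positive tubules.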